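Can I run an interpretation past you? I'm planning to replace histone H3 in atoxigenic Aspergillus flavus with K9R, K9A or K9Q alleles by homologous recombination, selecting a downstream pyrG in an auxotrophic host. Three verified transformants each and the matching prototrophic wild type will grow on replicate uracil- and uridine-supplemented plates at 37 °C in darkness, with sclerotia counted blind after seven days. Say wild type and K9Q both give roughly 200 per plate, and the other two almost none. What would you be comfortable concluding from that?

One possible confounder is the marker, since pyrG expressed at a new locus might supply too little pyrimidine for development. That would matter if the supplement ran out. As a rough estimate, a 25 mL plate with a typical 5 to 10 mM supplement holds 125 to 250 µmol, whereas a few hundred milligrams of dry mycelium contains only a few tens of micromoles of pyrimidines. Supply should comfortably exceed demand. K9Q also carries the same marker in the same position and develops normally, which argues strongly against either pyrimidine shortage or disturbed H3 expression from the insertion.

Timing is another consideration. Residual wild-type histone cannot explain the K9Q result, because even ten nuclear doublings dilute it about a thousandfold, and purified transformants have undergone many more. Slow growth of K9R and K9A could lower their counts, but a fall from 200 to almost none would require severe stunting or a developmental delay of days. Stunting would be obvious on the plates, while a delay would still be a real defect at day seven.

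The remaining issue is what the substitutions represent. All three abolish both acetylation and methylation at position 9, so loss of methylation alone cannot explain why only two fail. Alanine and glutamine are both neutral, so removing the positive charge is also insufficient. Glutamine's amide side chain plausibly substitutes for acetyllysine, although it is an imperfect mimic.

The supported conclusion is that the residue at H3 position 9 strongly affects sclerotial production under these conditions, and that the acetyl mimic is sufficient for normal numbers. This is good genetic evidence consistent with K9 acetylation promoting sclerotial formation, with neither K9 methylation nor reversible modification essential in the K9Q background. It does not directly demonstrate acetylation or identify the responsible enzyme or target genes.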